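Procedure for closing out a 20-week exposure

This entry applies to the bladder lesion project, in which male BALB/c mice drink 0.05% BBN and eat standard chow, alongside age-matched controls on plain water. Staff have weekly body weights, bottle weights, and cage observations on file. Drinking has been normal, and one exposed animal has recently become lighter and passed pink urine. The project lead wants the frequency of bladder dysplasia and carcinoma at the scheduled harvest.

Where BBN tumors form depends on strain and sex together. Female BALB/c mice on this dose and diet mostly develop invasive carcinoma of the renal pelvis or ureter, often decline before week 20, and need the whole upper tract sectioned. This project uses males, in which upper tract tumors are not expected within 20 weeks. Follow the ordinary bladder procedure.

1. Match each animal to its record, and note the dose, exposure dates, and chow. Lesion frequencies can be interpreted only for the conditions that produced them.

2. Assess the lighter mouse today and then daily. Pink urine is consistent with a bladder lesion. If he reaches a humane endpoint, euthanize him and collect tissue promptly, because welfare limits take precedence over the calendar.

3. Harvest the others at week 20 as scheduled. A common endpoint makes their lesions comparable, and nothing here calls for an earlier one.

4. Perform the usual gross necropsy, and retain any abnormal organ. This catches unrelated illness or obstruction by a bladder mass without adding routine kidney and ureter blocks.

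5. Gently fill the bladder with neutral buffered formalin, tie the neck, and fix it for about a day. A collapsed wall is harder to orient and grade.

6. Halve the bladder lengthwise, embed both halves, and stain several levels with H&E. A single section can pass beside a small tumor.

7. Have coded slides read together with those from the plain-water controls. Blinding limits bias, and the controls establish normal appearance at this age.

8. Record dysplasia, carcinoma in situ, and invasive carcinoma separately, and divide the number of mice with each by the number of evaluable bladders. Counting animals prevents multiple lesions in one mouse from inflating the frequency.

9. Account for every early removal or unreadable specimen, giving the date and reason, so that readers can judge what is missing. Release the bladder table as the project's result.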